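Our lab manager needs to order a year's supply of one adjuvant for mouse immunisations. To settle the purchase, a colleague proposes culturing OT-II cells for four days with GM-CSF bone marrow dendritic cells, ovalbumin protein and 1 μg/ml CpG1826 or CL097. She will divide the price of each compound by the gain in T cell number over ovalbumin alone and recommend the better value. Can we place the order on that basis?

There will be no gain to put into her calculation. Both compounds shut down proliferation under these conditions, even though CpG increases expansion in animals.

To make the plate interpretable, she should repeat each condition with vehicle, the nitric oxide synthase inhibitor L-NMMA (40 μM), the cyclooxygenase inhibitor indomethacin (10 μM), and both. Each treatment needs its own ovalbumin-only reference, which the drugs also raise. Expect the best day-four recovery with both drugs. That may reflect two suppressive pathways, though insufficient L-NMMA could also explain it.

She should show all four treatments, but keep even the recovered counts out of the costing. In two-week cultures seeded with few T cells, the drugs synergise only with CL097, the poorer adjuvant in mice, so rescue could favour the wrong purchase.

Hold the order while she immunises OT-II recipients, without inhibitors, using 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant. If your routine regimen differs, test that, since rankings may change. Buy according to day-eleven splenic OT-II numbers.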